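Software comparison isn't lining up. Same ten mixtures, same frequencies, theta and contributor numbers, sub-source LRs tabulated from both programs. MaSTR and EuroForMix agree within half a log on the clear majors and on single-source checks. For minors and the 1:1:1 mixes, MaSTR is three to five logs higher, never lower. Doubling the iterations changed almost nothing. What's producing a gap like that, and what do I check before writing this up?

My best bet is that you tabulated MaSTR's Simple LR as "sub-source". The one to compare with EuroForMix is the Overall LR, even if labelled "sub-sub-source". Overall multiplies across loci for each contributor position, then averages. Simple doesn't track position, probably letting someone fit different components at different loci, so minors and equal contributors can gain several logs while clear majors barely change. Confirm both formulas in your version and retabulate using Overall.

If a gap remains, look for a setup difference. Your longer runs make poor convergence unlikely. Take the worst mixture and confirm that the propositions really match, since conditioning on a known donor in MaSTR alone could produce this whole pattern. Then compare the peaks each program actually used. A higher analytical threshold in EuroForMix discards minor alleles, and stutter filtering can do the same. Give both the same peaks with stutter retained, enable backward and forward stutter and degradation in EuroForMix, check the kit selection and align drop-in as closely as possible.

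EuroForMix may also be allowing more peak height variation. It estimates that variation from each mixture, whereas MaSTR draws on your calibration data. A tighter model rewards a well-fitting donor more when genotypes are ambiguous.

Next, tabulate the difference in log LR by locus. A gap concentrated at a few loci suggests stutter, missing peaks or rare allele handling, while one that grows with fragment length suggests degradation. A steady 0.15 to 0.25 per locus across about twenty loci fits the variance explanation, once you're using Overall. Look at EuroForMix's fitted peak height variability and model validation plots, and compare both programs' mixture proportions with what you prepared. Also confirm that MaSTR's calibration covers your kit, cycle number, injection conditions and template range, and recalibrate if it doesn't.

Before writing, run the same 1,000 or more non-contributors through both programs for the affected mixtures. No more than about 1/x should reach an LR of x. That catches gross overconfidence, although it cannot validate very large LRs.

Name the Overall LR in your methods. If the gap survives, report it as a model difference under the stated versions and settings, including whether you used EuroForMix's maximum likelihood or Bayesian result. Higher LRs for true donors don't by themselves show that MaSTR is more accurate, so present the non-contributor results alongside them.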